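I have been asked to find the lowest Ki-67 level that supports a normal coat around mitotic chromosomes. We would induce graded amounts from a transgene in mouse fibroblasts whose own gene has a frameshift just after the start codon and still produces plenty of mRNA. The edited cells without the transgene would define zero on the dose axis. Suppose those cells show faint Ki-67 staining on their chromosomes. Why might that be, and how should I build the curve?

The usual move is to subtract the edited cells' signal from every point, but if some of it is Ki-67, I would underestimate every dose, including the minimum I am after.

An early frameshift can leave a little real Ki-67, and in a mouse fibroblast line that signal is known to depend on the surviving transcript. How the edit is bypassed is less clear. Translation might begin further downstream, or a noncanonical start or another transcript might give nearly full-length protein. I cannot assume which form I would have, or how much.

I will treat edited and wild-type cells with two independent siRNAs and a control, confirm knockdown, wait for turnover, and image identically. Dimming with both would indicate residual protein. Persistence while the wild type clears would suggest background, and weak knockdown would tell me nothing.

Because this curve needs a true zero, I also want an independent deletion of the full coding region, with its locus checked and its transcript and protein shown to be absent. I will put the transgene into that null and use the untransduced null as my blank.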